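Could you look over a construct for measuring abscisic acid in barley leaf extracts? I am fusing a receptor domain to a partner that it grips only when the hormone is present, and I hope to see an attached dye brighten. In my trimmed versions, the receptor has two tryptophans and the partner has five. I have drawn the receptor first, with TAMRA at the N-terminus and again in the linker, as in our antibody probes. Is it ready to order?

Make two changes first. Move the partner domain to the front, about eight flexible residues after the N-terminal dye, because tryptophans quench only at close range and the partner has more of them. Then delete the linker labelling site. Two dyes may keep quenching each other after the hormone binds, and quenching that is never released adds no signal, however well your antibody probes work. These rules rest on one other domain pair, so make the reverse order too if you can, and compare saturated fluorescence divided by hormone-free fluorescence.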